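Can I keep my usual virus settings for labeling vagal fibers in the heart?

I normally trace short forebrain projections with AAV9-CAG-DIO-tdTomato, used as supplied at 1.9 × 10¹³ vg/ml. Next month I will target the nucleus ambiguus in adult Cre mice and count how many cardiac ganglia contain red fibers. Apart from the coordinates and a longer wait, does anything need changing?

Those red fibers appear when transduced brainstem neurons make enough reporter to fill their axons down to the heart, for which you should allow three to four weeks. Unfortunately, AAV in the ventrolateral medulla is reported to make mice suddenly ill at two to three weeks, even after uneventful surgery. Full-strength stock could end your experiment before the labeling is ready.

The main change is therefore concentration. Bring 1 µl up to 10 µl with cold sterile PBS for 1.9 × 10¹² vg/ml. Because cardiac neurons are strung along the nucleus, put 50 nl into each of three rostrocaudal sites about 300 µm apart, resting the pipette five minutes each time. The right side alone is sufficient.

Count from sections stained for tdTomato and PGP9.5 and treated with 0.1% Sudan Black. Native fluorescence at this dose would need its own validation.

How often the toxicity occurs is unknown, so try your lot in a few mice for the full duration, with humane endpoints and daily checks of weight, breathing and activity. Dilute further if they falter late.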